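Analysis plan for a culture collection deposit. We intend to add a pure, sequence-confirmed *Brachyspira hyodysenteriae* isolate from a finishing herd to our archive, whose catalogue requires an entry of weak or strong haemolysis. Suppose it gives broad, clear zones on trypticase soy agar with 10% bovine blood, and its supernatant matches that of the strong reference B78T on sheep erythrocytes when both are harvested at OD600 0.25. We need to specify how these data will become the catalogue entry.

**Basis for the classification.** The plate and the single harvest are sufficient. Extra work is needed in this species when an isolate is about to be called weak, because one that is faint on agar and below B78T at OD600 0.25 can reach the reference level at 0.55. Our isolate is already strong on the plate and level with B78T at the lower density. There is no weak result for a denser culture to overturn.

**Procedure.**

1. We will link the purity record and species confirmation to the stock used for the assays, so that the entry describes the material being deposited.
2. We will record the plate appearance together with the agar, blood source and incubation conditions.
3. We will confirm from the bench records that the isolate and B78T were both harvested within OD600 0.25 ± 0.05 and tested on the same erythrocyte suspension.
4. We will accept the run if fresh broth gives a low background at 450 nm, 2% Triton-X gives full lysis, and the known weak comparator reads clearly below B78T. A run with failed controls will be repeated at the same density.
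5. We will convert absorbances to percentage lysis as 100 × (sample − broth) / (Triton-X − broth).
6. We will tabulate the isolate beside B78T, showing the mean and spread across replicate cultures.

**Reporting.** The entry will give the harvest density, erythrocyte species and reference strain, and the raw absorbances will be filed with it. The catalogue asks only for a category, so we do not need to rank the isolate against other strong strains.

With the controls in order, we will catalogue the isolate as strongly haemolytic and complete the deposit without growing a denser culture.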